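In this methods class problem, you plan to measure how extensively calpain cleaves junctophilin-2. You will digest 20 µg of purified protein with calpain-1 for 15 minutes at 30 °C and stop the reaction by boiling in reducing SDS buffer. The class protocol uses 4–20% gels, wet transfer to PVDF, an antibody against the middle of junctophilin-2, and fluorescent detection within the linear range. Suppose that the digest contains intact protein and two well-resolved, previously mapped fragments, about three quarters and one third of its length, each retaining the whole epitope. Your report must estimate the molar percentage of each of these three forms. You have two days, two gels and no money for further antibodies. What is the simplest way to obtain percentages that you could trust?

Each form carries one epitope, so blot fluorescence would count molecules if all three transferred, stayed on the membrane and bound antibody equally. Across a threefold range of length, that is unsafe: intact protein may remain in the gel while the small fragment passes through the PVDF. Linear detection corrects neither loss. A twofold recovery difference would turn a true 50:50 ratio into 50:100, or 33:67.

Because the protein is purified, staining the gel could avoid transfer altogether, provided there is enough material. In a 5 µg load, a one-third-length fragment formed from 10% of the molecules weighs 5 × 0.1 ÷ 3 ≈ 0.17 µg. Assuming colloidal Coomassie detects 0.02 µg, that remains visible even with severalfold poorer sensitivity.

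Stain reports approximately mass, which the mapped lengths convert to moles. Dye binding also varies with composition, but this is probably a smaller error among overlapping pieces of one protein. Other bands could interfere, particularly calpain's roughly 80 and 28 kDa subunits and fragments lacking the epitope, so their positions need checking.

The simplest plan is therefore to quantify a Coomassie-stained gel. Divide the background-subtracted intensities of the intact, large and small bands by 1, 0.75 and 0.33 respectively, then express each as a percentage of the sum of those three corrected values.

Two precautions are worthwhile. Load 1.25, 2.5 and 5 µg of digest to confirm proportional staining. Check band assignments with a matching calpain-only lane and an undigested lane, blotting the second gel solely to identify the epitope-bearing bands.

This should give reasonably trustworthy molar percentages among the three forms within two days, provided the stained bands are separate. Confidence is good for the overall distribution, but not for differences of a few percentage points.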